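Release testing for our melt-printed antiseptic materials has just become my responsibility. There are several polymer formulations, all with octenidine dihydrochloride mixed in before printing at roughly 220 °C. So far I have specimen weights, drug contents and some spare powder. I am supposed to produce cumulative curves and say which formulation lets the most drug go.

Each point on such a curve arises when drug escapes the polymer and dissolves. Printing heat can leave octenidine active but poorly water-soluble, so water could flatten all my curves and conceal real differences. I will therefore heat the spare powder to match processing and find its solubility in 2 wt% Tween 20 at 37 °C. Every vessel gets enough of that medium to dissolve the specimen's load three times over. Support for this is slim, so parallel vessels of water will be my check. I will report the Tween values as releasable drug, since a wound probably gets less.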